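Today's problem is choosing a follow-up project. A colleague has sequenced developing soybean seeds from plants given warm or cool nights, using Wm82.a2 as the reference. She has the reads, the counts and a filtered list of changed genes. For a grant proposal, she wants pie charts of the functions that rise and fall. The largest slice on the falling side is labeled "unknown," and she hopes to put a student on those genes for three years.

Every slice of that pie depends on what we've counted as a gene. In Wm82.a2, dozens of supposed genes are stretches of ribosomal DNA. If the warm-night libraries contain less residual rRNA, those models all fall together. Significance, fold-change, abundance and splice-variant filters won't stop them, and sharing out multimapping reads is unlikely to help. They can fill a quarter to a third of one side, distorting every percentage there.

First, and above all, find them by sequence. Align the transcripts to nuclear and organellar rRNAs, flag anything around 90% identical over 100 bases, and look at the close calls. Don't trust the protein labels.

Second, get each library's rRNA fraction, f. That's rRNA-matching reads divided by all reads, each counted once. Yes, even for poly(A) libraries. Plot it by treatment and extraction batch. Relative to mRNA, the flagged models should move by about the ratio of f/(1−f) between treatments.

Third, remove them, keep one entry per locus, and redo the normalization and tests. RPKM is 10^9 times the count, divided by the product of length in bases and mapped non-rRNA reads. Apply your abundance cutoff to the higher group's mean.

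Fourth, give ribosomal protein genes their own slice. They make real messages and needn't move with the rDNA.

Fifth, write down how many genes rise and fall, with and without the flagged models. Only now draw the pies, from the cleaned lists.

Sixth, see whether any remaining hits follow f within a treatment. Those may be rDNA you missed, or effects of library preparation.

These precautions are reasoned from slim evidence and haven't been benchmarked, so her own before-and-after totals are the check. Nor do they prove an extraction artifact. A true change in rRNA would need its own assay on unselected RNA. But whichever unknown genes survive are much safer ones to hand to a student.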